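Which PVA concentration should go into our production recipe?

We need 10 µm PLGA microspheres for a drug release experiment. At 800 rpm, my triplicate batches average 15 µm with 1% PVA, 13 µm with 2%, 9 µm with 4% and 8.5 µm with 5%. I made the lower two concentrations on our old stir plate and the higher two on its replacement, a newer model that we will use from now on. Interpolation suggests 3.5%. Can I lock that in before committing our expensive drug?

Hold off, because you are interpolating across the point where the stirrer changed. Different models at equal rpm can shift diameter by around a third, so much of the drop between 2% and 4% could come from the equipment. Neither consistent triplicates nor a calculation that the necessary speed error is improbable excludes that.

Rebuild the curve on the new plate. Keeping the vessel, bar and needle fixed, make three independent batches each at 1% and 2% PVA, and size at least 200 particles per condition. Plot log(batch mean diameter) against PVA using only new-plate data, and read off the concentration for 10 µm. Check the shape too, since low PVA can give rough particles. If necessary, keep PVA higher and adjust speed, using diameter ∝ 1/rpm as a first guess. Confirm the final recipe with small drug-loaded batches.

Don't rescale the old points, as too little is known to supply a standard correction. Finally, name the stirrer in the recipe, and recheck the size whenever it is replaced.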